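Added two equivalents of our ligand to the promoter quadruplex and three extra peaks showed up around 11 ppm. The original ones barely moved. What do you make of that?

My best bet is a bound complex in slow exchange with free DNA. Three new peaks would fit stacking on an outer tetrad, with the fourth overlapped. I'd titrate from zero to four equivalents in half steps, watching the integrals.

- With binding at one site, particular original peaks should shrink as the new ones grow.
- If the ligand favours a second fold, the originals should all weaken and more peaks should emerge. Check the free spectrum for traces of them.
- Ligand NH protons can also appear here, sometimes only when bound, and would leave the original integrals unchanged.

A 200 ms NOESY may link free and bound iminos and locate the site, with ROESY confirming exchange. If the titration changes little, check for ligand precipitation.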